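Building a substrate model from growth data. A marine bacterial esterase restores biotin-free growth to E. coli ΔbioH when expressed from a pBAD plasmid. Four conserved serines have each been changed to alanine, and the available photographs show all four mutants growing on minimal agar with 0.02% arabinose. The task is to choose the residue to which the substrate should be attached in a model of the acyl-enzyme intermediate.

Colonies form once each cell makes a few hundred biotin molecules, which even an overproduced nucleophile mutant may supply. These photographs therefore exclude no serine.

Before modeling, restreak on biotin-free glycerol agar without arabinose. The wild type must grow and the empty vector must fail; if the wild type needs inducer, use the least that works. A mutant that grows only when induced may well have lost the nucleophile. Attach the substrate provisionally to that serine, and check the purified mutant across a dilution series, since instability can produce the same pattern.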